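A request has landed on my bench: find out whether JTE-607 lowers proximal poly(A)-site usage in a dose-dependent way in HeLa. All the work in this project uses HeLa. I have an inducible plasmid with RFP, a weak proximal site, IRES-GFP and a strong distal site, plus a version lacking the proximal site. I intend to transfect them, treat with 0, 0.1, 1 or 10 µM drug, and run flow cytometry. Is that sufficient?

A hurried verdict that this needs stable pools would be mistaken and would cost me time. Transient reporters understate differences between HepG2 and HeLa, which is why comparing those lines calls for piggyBac integration. My comparison is among doses within HeLa, where transient reporters detect inhibition perfectly well. I will transfect both plasmids, add 2 µg/mL doxycycline with each drug dose, and measure log2(RFP/GFP) in live double-positive cells after 24 hours. A progressive fall relative to the control plasmid will mean less proximal usage. The transient experiment goes ahead.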